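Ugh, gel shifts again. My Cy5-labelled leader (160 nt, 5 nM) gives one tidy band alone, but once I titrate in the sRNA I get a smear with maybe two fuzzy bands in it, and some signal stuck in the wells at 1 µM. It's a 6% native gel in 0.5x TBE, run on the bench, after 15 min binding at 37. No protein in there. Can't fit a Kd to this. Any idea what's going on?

Most likely the complex is falling apart during the run, since a warm TBE gel has no magnesium to stabilize it. The signal in the wells is probably sRNA aggregating at high concentration. I'd try these in order:

1. Put 2 mM MgCl2 in both the gel and the 0.5x Tris-borate running buffer, leaving out EDTA. Pre-run in the cold room, load in glycerol and run at about 8 V/cm.
2. Refold the RNAs separately, since sRNA conformers or dimers could explain the two bands. Heat to 90 °C for a minute without magnesium, chill, then add binding buffer with about 100 mM KCl and 5 mM MgCl2 and leave for 15 minutes at 37 °C.
3. Add 0.1 mg/mL tRNA to reduce nonspecific sticking, and stop the titration at 500 nM if binding has plateaued.
4. Compare 15 and 60 minutes of binding, because structured RNAs can equilibrate slowly.

Include a lane of 1 µM sRNA alone and stain with SYBR Gold. Multiple bands there implicate the sRNA, so gel-purify it. If it runs cleanly and two sharp complexes remain, you may have two binding sites.

Should some smear persist, fit the loss of free leader to get an apparent Kd, or use your Cy5 label for microscale thermophoresis.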